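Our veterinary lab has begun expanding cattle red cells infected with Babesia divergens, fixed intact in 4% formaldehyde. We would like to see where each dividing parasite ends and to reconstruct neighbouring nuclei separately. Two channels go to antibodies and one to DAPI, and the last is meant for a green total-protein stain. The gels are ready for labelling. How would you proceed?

Put 3% bovine serum albumin (BSA) directly into the PBS carrying your counterstain, 10 µg/mL DyLight 488 NHS ester. Blocking beforehand is insufficient. In Plasmodium falciparum, this mixture reveals host, parasite and nuclear membranes, while the conventional BSA-free solution favours protein-rich organelles. Babesia needs its own validation, so stain two pieces of one gel, with and without BSA, and compare boundary contrast in single slices. If nuclear rims appear, subtract the green channel from DAPI before building 3D surfaces, and verify that neighbours separate without losing their interiors.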